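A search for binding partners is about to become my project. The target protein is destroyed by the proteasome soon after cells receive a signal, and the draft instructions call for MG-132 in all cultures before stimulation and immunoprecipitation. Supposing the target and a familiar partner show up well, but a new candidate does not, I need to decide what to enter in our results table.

I should include stimulated cells without MG-132 before entering any negative. Sterol-treated SV-589 fibroblasts show why: there, the inhibitor saves HMG CoA reductase and improves Insig-1 recovery, yet less UBIAD1 accompanies the reductase. I can't tell in advance whether my candidate shares that behavior.

I'll harvest matched cultures, treated and untreated, together while binding is possible and target remains. After blotting both proteins in inputs and precipitates, I'll compare candidate signal above control IgG, leaving it undivided by target. If inhibitor reliably diminishes it, I'll continue without inhibitor and revisit earlier blanks.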